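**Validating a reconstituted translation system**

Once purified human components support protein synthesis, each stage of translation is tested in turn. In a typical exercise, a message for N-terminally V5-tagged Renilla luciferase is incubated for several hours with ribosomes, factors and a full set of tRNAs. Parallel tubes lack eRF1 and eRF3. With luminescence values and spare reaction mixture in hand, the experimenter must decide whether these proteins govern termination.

The usual first move is to look for a severalfold loss of light. Yet the signal may hardly fall, probably because ribosomes eventually translate past the stop and the extended luciferase still functions.

Compare the products by Western blot instead. Choose a gel that resolves the downstream extension, allowing 0.11 kDa per additional codon, and treat duplicate samples with RNase A to remove attached tRNA. Slower bands that withstand treatment and appear upon omission reveal release factor dependence. Published experience is uneven, so confirm the pattern in each new system.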